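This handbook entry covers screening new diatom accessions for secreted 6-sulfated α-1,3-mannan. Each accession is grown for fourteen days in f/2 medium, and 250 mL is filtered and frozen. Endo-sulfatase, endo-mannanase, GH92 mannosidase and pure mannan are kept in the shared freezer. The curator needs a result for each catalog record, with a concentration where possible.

1. Purify by anion exchange, because enzymes can be wholly inactive in medium that was only concentrated and desalted. Start with a 1.35 M NaCl wash and 2.5 M elution. Check salt fractions for mannose by acid hydrolysis, since accessions may differ, then desalt.

2. Digest with the three enzymes (0.01–0.1 mg/mL) in 10 mM MOPS, pH 7.5, with 0.5 M NaCl and calcium-supplying sea salts. Keep an undigested portion to measure background.

3. Assay with PAHBAH, because mannose-6-sulfate is the dominant product. Free-mannose kits need an exo-acting mannose-6-sulfate sulfatase first.

4. Convert the background-corrected signal using digested pure mannan. To correct for losses, divide the eluted mass by both culture volume and fractional column recovery, measured with a known load.

5. Spike negative eluates and buffer equally with pure mannan. Evidence on the inhibition is sparse, and this tests it directly. Repurify if the eluate gains less signal.

6. Record "not detected" only for purified, suitably assayed samples that pass the spike check. Record other negatives as "inconclusive" so that they are retested.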